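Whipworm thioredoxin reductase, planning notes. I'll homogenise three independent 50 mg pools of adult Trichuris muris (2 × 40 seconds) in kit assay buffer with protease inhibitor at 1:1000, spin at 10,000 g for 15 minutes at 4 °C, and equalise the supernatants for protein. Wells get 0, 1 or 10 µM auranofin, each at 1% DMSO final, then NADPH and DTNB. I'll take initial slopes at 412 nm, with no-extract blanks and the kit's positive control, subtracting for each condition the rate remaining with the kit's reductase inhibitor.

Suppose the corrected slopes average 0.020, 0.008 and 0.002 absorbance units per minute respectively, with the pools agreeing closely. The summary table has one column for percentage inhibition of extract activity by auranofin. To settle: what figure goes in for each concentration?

Each percentage compares a treated well with the zero-auranofin well, so what matters is whether anything besides the drug differs between them. DMSO could affect the enzyme or the colour yield, but it is present at 1% in all three conditions. Any proportional effect cancels in the ratio. To distort the result, the solvent would have to change the enzyme's sensitivity to auranofin appreciably, which is unlikely at this concentration.

Background DTNB reduction needs separate thought, because an additive signal does not cancel in a ratio. Crude extract contains thiols and other reducing activities that a no-extract blank cannot capture. The wells with the kit inhibitor do capture them, and because that rate is measured for each condition, any effect of auranofin on the background is removed too. Nor does it matter that both inhibitors act on the same enzyme: the subtraction simply measures whatever inhibitor-sensitive activity auranofin has left. If the kit inhibitor blocked a constant fraction slightly short of 100%, all three corrected slopes would shrink together and their ratios would hold.

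The corrected slopes can therefore be compared directly. At 1 µM, inhibition is 100 × (1 − 0.008/0.020), and at 10 µM it is 100 × (1 − 0.002/0.020). The table should show 0% for the vehicle control, 60% for 1 µM and 90% for 10 µM auranofin, with a footnote defining activity as the extract's kit-inhibitor-sensitive DTNB reduction relative to the 1% DMSO control.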